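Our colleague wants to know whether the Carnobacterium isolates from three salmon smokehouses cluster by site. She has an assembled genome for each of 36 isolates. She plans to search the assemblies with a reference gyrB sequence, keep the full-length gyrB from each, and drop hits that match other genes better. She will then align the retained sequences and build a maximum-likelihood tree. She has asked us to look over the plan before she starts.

The plan is sound, including the removal of the other hits. Her search is likely to find parE, a paralogue that closely resembles gyrB in Firmicutes such as Carnobacterium.

Throwing parE away does cause trouble when a community is profiled with broad degenerate gyrB primers. There it can supply most of one species' reads and none of another's, so removing it shifts the apparent proportions. For that kind of work, one assigns reads against both genes and checks summed counts and gyrB-only counts against a control.

Here, however, the sequences come whole from assembled genomes. Each isolate contributes one tip to the tree, and no result depends on a count of reads. What matters is that every tip represents the same gene. A stray parE would sit on a long branch that reflects an ancient gene duplication and says nothing about smokehouses.

She should confirm each retained sequence against annotated gyrB and parE references, remove the parE hits as intended, and build the tree from one gyrB per isolate.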